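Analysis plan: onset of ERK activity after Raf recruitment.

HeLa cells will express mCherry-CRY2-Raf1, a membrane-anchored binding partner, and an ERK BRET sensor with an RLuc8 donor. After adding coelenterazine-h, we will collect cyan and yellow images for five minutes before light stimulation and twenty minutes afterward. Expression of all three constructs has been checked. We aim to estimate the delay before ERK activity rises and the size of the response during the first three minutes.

**Stimulus.** We will deliver a single 100 ms pulse at 490 nm, with a passband that excludes light near 440 nm. This choice matters most, because stimulation near CRY2's 450 nm peak could corrupt both endpoints. Seconds of light around 440 nm can suppress RLuc8/coelenterazine-h emission and raise yellow/cyan for up to about two minutes, which would read as early ERK activity.

**Calibration.** Fields will be selected and focused in the mCherry channel to prevent premature activation. Irradiance at the sample will begin at about 55 µW/cm². We will calculate dose as irradiance multiplied by duration and fix it at the lowest value that reliably moves mCherry from cytoplasm to membrane.

**Acceptance criterion.** Cells expressing the ERK sensor without CRY2 will receive substrate and the identical pulse. Their ratio must remain within baseline variation before we interpret any onset. Unilluminated dishes cannot meet this purpose, since the disturbance requires light.

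**Calculation.** We will divide background-subtracted yellow by cyan and normalize to each cell's baseline. Onset will be the first sustained rise above baseline variation, and early response will be the mean increase over three minutes. Normalization does not remove suppression: fractional losses c in cyan and y in yellow scale the ratio by (1 − y)/(1 − c).

**Channel review.** Both channels will be plotted separately. Abrupt cyan dips that recover within two minutes will be flagged and judged against the sensor-only cells, since genuine increases in BRET also reduce cyan.

**Contingency.** Should light near 440 nm prove necessary, we will use the smallest effective dose and exclude frames until the control has recovered. Any onset within that interval will be reported as unresolved.

**Limits.** Support for 490 nm is narrow, and weak, brief 440 nm pulses may also be acceptable. We will repeat the control after any change of stimulus, luciferase, substrate, or photoreceptor.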